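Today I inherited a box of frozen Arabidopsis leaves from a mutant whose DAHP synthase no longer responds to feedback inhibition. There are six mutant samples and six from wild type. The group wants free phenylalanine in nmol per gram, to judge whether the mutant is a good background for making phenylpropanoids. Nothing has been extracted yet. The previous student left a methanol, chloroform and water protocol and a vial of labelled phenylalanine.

This mutant probably accumulates arogenate, and a water partition would turn about half of it into phenylalanine. Wild type has little, so I would exaggerate the difference. Labelled phenylalanine cannot warn me, since it tracks only losses.

The essential change is alkalinity. I will extract 30–40 mg on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, then spin. Each 175 µL of supernatant gets 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. After vortexing and spinning, I will freeze-dry the upper phase and dissolve it in 100 µL of 80% methanol with 1 mM NaOH.

Arogenate also yields phenylalanine ions inside the spectrometer, so I need zwitterionic HILIC to separate them. Of the two negative-mode peaks at m/z 164.071, I will count only the one matching my standard's retention time.

I don't know the size of the bias in this line, so I will also process aliquots with water and no NaOH. More phenylalanine with less arogenate there would indicate conversion.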